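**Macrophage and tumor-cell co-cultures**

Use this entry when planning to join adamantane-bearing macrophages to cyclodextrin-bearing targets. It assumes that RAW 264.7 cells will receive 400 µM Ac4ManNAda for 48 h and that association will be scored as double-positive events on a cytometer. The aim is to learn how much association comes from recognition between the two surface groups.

The customary comparison with unlabeled macrophages overlooks that labeling alone activates them, producing roughly LPS-level CD86, F-actin and migration.

1. Use one labeled pool for all capture wells, so that activation is matched. This is the critical step.
2. Prepare unmodified targets, tagged targets (50 µM DSPE-PEG2000-β-CD, 2 h), and tagged targets pre-blocked with excess amantadine. These vary the opportunity for recognition.
3. Co-culture each at 1:1 for 4 h to keep exposure equal.
4. Separately stain CD11b and CD86 after 48 h with label, solvent, 400 µM amantadine, 2 mM ManNAc or 400 µM Ac4ManNAc, to distinguish tag effects from sugar effects. Griess testing in the following day misses this activation.
5. Screen the label for endotoxin, which also activates macrophages.

Is this certain to recover the whole contribution of recognition? No. Tagged targets do exceed both controls, but blocking leaves some binding, and the macrophages remain activated. Subtract the blocked value from the tagged value, count only the portion above the unmodified baseline, and record it as a conservative estimate.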